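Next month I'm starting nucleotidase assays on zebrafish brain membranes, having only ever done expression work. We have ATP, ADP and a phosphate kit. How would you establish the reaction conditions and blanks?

Start from the conditions commonly used for zebrafish brain membranes: 50 mM Tris-HCl at pH 8.0, 5 mM CaCl2 and about 3 to 5 µg protein in 200 µl. Preincubate for ten minutes at 37°C, start with 1 mM ATP or ADP, and stop after 30 minutes with 200 µl of cold 10% trichloroacetic acid, if your kit tolerates it. Use 28°C instead if physiological rates matter more than comparison with published work.

Establish the conditions on one pooled preparation, in this order:

- Check the kit first, with phosphate standards in your final buffer and acid mixture. Malachite green saturates easily, so you may need to dilute samples.
- Try 1, 3, 5 and 10 µg protein for 10, 20, 30 and 60 minutes. Choose a point linear in both, with under 10% of substrate consumed. ADP is usually hydrolyzed more slowly and may need longer.
- Vary substrate from about 0.05 to 2 mM to confirm that your working concentration is near saturation.

Run triplicates with these controls:

- The essential blank has membranes added after the acid, with substrate incubated for the full time. Subtract it for each substrate and preparation, since it covers contaminating phosphate and spontaneous hydrolysis.
- Substrate alone and membranes alone identify the source of any high background.
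- Replacing calcium with 1 to 2 mM EDTA should remove most NTPDase activity.
- During setup, test 1 mM levamisole for alkaline phosphatase and about 2 µg/ml oligomycin for mitochondrial ATPase.

Keep PBS out of the dissection and preparation, and use disposable plastic because detergent residues can contain phosphate. ATP also hydrolyzes in acid, so keep stopped samples on ice and read them after a fixed color development time. If blanks stay high, use fresh nucleotide or lower its concentration.

Report nmol phosphate per minute per mg protein, counting independent brain pools as replicates. About five brains per pool is a reasonable start.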